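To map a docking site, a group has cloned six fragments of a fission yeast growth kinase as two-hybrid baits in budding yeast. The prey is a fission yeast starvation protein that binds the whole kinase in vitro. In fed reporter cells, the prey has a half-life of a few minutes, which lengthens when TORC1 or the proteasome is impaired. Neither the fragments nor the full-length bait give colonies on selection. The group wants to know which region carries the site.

Start from what produces a colony. Enough bait must be occupied to activate the reporter, and the cells must divide.

If prey is made at rate s, degraded with rate constant k and diluted by growth at rate g, its steady level is P = s/(k + g). Bait occupancy is roughly P/(Kd + P), where Kd is the dissociation constant. A half-life of minutes, against a doubling time of hours, cuts P tenfold or more. Even the correct fragment can therefore look negative.

The remedy must lower k while preserving g. Rapamycin lowers both, and doses that allow division may leave k high. Inhibiting the proteasome reduces k while leaving TORC1 active.

It follows that the baits should be retested on selective agar containing 75 µM MG-132 and 0.5% DMSO, plus 0.003% SDS to let the drug in. Include control preys and plates lacking only MG-132. After three days at 30°C, look for growth beyond the negative control.

The dose is only a lightly tested starting value. Verify by immunoblot that P rises, and check positive fragments in vitro.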